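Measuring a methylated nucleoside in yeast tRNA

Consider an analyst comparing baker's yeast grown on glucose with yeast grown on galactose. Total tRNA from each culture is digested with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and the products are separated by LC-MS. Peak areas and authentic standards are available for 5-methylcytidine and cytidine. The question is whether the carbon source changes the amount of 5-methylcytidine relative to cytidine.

Calibrate each of the two nucleosides against its own standard, because equal amounts need not give equal signals. Fit a line to each standard series and calculate amount = (peak area − intercept) / slope. Cytidine is far more abundant, so dilute the digest as needed to keep it in the linear range. After correcting for dilution, divide the amount of 5-methylcytidine by that of cytidine, and compare the ratios across independent cultures. Include the customary enzyme blank and checks of digestion and matrix effects.

This calculation assumes that the free nucleoside represents what was in the RNA. With these enzymes, that assumption can fail for the wobble uridine mnm5s2U and its seleno and geranyl relatives. They can emerge partly as resistant dinucleotides and partly as unidentified products 154 Da heavier than the nucleoside, and all three forms must then be counted. The limited evidence places the heavier product only in that family of uridines. The target here is 5-methylcytidine, which lies outside it, so the ordinary calibrated ratio answers the question.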